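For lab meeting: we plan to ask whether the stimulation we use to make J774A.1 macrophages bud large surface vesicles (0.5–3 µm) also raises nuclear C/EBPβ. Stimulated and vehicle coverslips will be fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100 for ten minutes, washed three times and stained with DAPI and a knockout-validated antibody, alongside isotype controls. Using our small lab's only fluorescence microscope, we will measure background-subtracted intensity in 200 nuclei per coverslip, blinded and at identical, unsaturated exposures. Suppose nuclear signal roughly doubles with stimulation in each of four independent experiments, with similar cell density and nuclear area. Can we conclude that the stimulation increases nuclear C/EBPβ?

To get from brighter nuclei to more nuclear C/EBPβ, I need the signal to be specific, the antibody to have comparable access in both conditions, and the light to come from the nucleus itself.

Knockout validation supports specificity. Stimulated macrophages could gain Fc receptor binding or autofluorescence, but either would also appear in the isotype controls. Budding might make the plasma membrane leakier, yet ten minutes in Triton after fixation should open both groups to antibody, so I see little room for unequal access.

Location seems the weakest step, particularly if our microscope is widefield. Stimulated cells could round up and pile cytoplasm and vesicles containing C/EBPβ above the nucleus, adding light to the DAPI mask while the true nuclear content stayed flat. Could that produce a doubling? The overlying material would have to contribute about as much signal as the entire control nucleus. C/EBPβ is predominantly nuclear, however, and even a 3 µm vesicle covers only about a tenth of a nucleus roughly 10 µm across. Many heavily loaded vesicles would have to sit over most nuclei and retain their contents through detergent and three washes, which tend to disrupt such blebs. I find that implausible. Similar nuclear areas also argue against marked rounding or the same amount of protein being concentrated into a smaller footprint.

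The remaining measurement risks are covered. Similar density makes crowding an unlikely explanation, blinding limits selection bias, and identical, unsaturated exposures with background subtraction make the intensities comparable. The replicates are the four independent experiments, and each shows the effect. Our claim also concerns only the stimulation, so it does not depend on budding being the cause of the rise.

I see little risk that an artefact explains such a result. We should go ahead as planned and, if the signal doubles as described, conclude that the stimulation increases nuclear C/EBPβ.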